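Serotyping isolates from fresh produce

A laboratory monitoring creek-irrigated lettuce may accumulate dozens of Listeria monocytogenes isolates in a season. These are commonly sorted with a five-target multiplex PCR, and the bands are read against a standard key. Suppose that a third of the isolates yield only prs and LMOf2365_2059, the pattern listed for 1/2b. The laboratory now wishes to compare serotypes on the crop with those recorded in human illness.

The comparison requires independent confirmation of that third. The PCR detects genes associated with serotype, and a strain can gain or lose them without changing its antigens. Consequently, this pattern extends beyond 1/2b, 3b and 7. It also appears in sequence type 782, a 4b clone lacking LMOf2365_1900, and in certain 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water. Reading the key literally can therefore undercount two clinically important serotypes, and repeating the assay reproduces the error.

Record the profile as "IIb, serotype unconfirmed," then follow either of two routes. The first is core-genome multilocus sequence typing, with serotype inferred from clustering among serotyped references. Lineage separates 1/2a (II) from 1/2b (I), but recognizing sequence type 782 within lineage I requires clone identification. The second is complete serology, in which O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b. Either result takes precedence over the bands.

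The frequency of these exceptions is unknown. Estimate it locally as the fraction of independently checked IIb isolates that are reassigned.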